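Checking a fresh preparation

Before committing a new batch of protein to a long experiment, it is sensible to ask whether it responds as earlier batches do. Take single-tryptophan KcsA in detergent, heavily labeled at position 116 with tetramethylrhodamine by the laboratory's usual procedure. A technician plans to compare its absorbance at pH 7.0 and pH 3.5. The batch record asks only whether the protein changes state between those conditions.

Use the absorbance ratio, exactly as planned. Bring two portions of the batch to pH 7.0 and pH 3.5 in the same salt and detergent, scan each against its own blank, and divide the absorbance at 520 nm by that at 554 nm. A responsive preparation gives the higher value in acid, as more of its dyes stack into dimers.

Trouble with this measurement arises when it is used to say which way the sites travel. In this variant the added stacking accompanies opening, so anyone who takes more dimer to mean closer sites will describe a closing gate. Questions about direction need independent structural information, or anisotropy supported by a sparsely labeled control and lifetime measurements.

The batch record asks no such question. It concerns a change of state, in the same construct and with the same trigger for which the ratio is a working marker. Two spectra and their blanks are therefore sufficient. If the ratio rises in acid as usual, enter the batch as pH-responsive and put it to use.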